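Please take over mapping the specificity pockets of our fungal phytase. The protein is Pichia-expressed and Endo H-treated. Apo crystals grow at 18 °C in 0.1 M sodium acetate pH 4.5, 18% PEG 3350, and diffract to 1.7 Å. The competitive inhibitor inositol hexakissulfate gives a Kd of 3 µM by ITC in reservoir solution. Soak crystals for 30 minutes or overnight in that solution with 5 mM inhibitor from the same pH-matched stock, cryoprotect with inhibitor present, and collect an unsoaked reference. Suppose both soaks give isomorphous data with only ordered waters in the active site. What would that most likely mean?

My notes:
I need to work out what could keep a 3 µM ligand out of its site when it is offered at 5 mM. That is over a thousand times the Kd, so an accessible site behaving as it does in solution would be essentially full. My first suspect would ordinarily be the mother liquor, since binding of such a charged ligand depends on pH and competing anions. But the ITC was done in reservoir solution, which contains no sulfate or phosphate, so acetate, PEG and pH are already accounted for.

Could the inhibitor have been bad, or lost on the way to the beam? The same pH-matched stock gave the binding curve, the sulfate analogue resists phytase hydrolysis, and it stays present during cryoprotection. Slow diffusion might explain the half-hour result, but overnight should be ample through open solvent channels. Nor does disordered binding fit well. Six sulfur atoms scatter strongly, and at anything near 1.7 Å even several overlapping poses should leave lumpy density and disturb the waters relative to the unsoaked reference.

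That leaves the lattice, which the ITC never tested. A neighbouring molecule could cover the mouth of the cleft, the channels leading there could be too narrow for this bulky polyanion, or contacts could prevent a loop or domain movement needed for binding. Trimming the glycans may have allowed particularly close packing. Unchanged cell dimensions and an intact water network both fit a crystal in which binding never happened. They would tell me nothing against the inhibitor or the assignment of the pockets, and a longer or stronger soak would probably repeat the result.

I would read two empty soaks as this crystal form excluding the inhibitor or holding the enzyme in a state that cannot bind it. I'm quite sure of that general explanation, less so of which version applies. I'll inspect the symmetry mates around the cleft in the apo structure, and if the soaks are empty, cocrystallize the preformed complex in a fresh screen without apo seeds.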